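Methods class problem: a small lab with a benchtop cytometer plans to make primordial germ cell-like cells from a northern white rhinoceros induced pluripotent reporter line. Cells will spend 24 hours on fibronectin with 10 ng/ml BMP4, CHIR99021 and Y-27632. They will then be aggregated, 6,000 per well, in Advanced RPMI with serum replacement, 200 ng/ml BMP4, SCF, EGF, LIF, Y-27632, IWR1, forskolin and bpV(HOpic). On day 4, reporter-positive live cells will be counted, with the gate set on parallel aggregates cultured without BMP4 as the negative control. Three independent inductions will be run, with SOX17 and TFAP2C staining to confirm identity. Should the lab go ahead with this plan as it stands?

We want the fraction of live cells that have become germ-cell-like, so we need a working induction, a check on identity and a trustworthy boundary between positive and negative. The recipe is coherent: a short WNT pulse primes the cells, high BMP4 drives specification, and IWR1 limits diversion into somatic fates. If it works poorly, we simply measure a low yield. A reporter could light up in endoderm, but SOX17 and TFAP2C together in the same cells largely address that. Three independent inductions show us the variation between runs, and a benchtop cytometer is adequate for counting.

That leaves the boundary, so let's trace the history of our negative control. If these aggregates come from the same primed cells, they have already had 24 hours of BMP4 and CHIR99021. They then sit at high density, where they can supply BMP to one another, in a medium containing survival factors for germ cells and no BMP inhibitor. Leaving out BMP4 at aggregation therefore doesn't ensure that none are specified. We can't tell from the plan how many will be, but we can't assume zero.

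Now suppose we draw the gate to exclude nearly everything in that sample. Any real positives push the threshold upward, and we discard equally bright cells from the induced sample. A well-separated cluster might warn us, but a dim shoulder would pass for background. Replication would repeat the bias, and staining would confirm that germ-cell-like cells exist without correcting the count. We need cells with comparable autofluorescence that cannot express the reporter, which the parental line provides.

As written, the plan risks undercounting through a negative control that contains positives. We should go ahead with one change: set the gate on reporter-free parental cells taken through the same induction, and treat the aggregates without BMP4 as an experimental comparison.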